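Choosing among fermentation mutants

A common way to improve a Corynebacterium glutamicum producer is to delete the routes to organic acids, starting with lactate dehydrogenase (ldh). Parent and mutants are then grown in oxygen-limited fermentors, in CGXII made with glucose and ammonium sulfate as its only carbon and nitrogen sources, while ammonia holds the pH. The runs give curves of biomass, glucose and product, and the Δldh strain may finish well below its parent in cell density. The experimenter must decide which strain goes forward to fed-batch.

Before rejecting the Δldh strain, grow it with urea. Its poor growth is easily blamed on lost NAD+ regeneration, but fermentor CGXII often omits urea, and restoring it can bring a roughly halved biomass back to about the parent's level.

The mechanism is unproven. Ammonia is dosed in response to acid, so a strain making little acid receives little nitrogen. Urea also releases CO2, which may support NAD+ regeneration through succinate formation. Sufficient ammonium therefore does not rule out a benefit.

1. Run parent and mutant with and without 5 g/L filter-sterilised urea, in replicate, keeping the ammonium sulfate. If only one mutant run is possible, include urea. Have acid ready for an early pH rise.
2. Match agitation, aeration and volume, since a zero oxygen reading does not define supply.
3. Record ammonia delivered, residual ammonium, organic acids and amino acids. Estimate dosed nitrogen in g/L as 14 × (lactate + acetate + 2 × succinate), with acids in mol/L.
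4. Shortlist by titre divided by dry biomass at a common time. Check absolute titre too, because low biomass inflates the ratio.
5. Restore the best candidate's growth through the medium, then compare it with the parent in fed-batch in that same medium. Choose on titre, yield and volumetric productivity.

Growth and glucose uptake should approach the parent's while a product advantage remains, although a smaller one than the screen suggested. Measure by-products again, as succinate and acetate may rise.

The evidence is narrow, covering only Δldh with one product and background, and the dose has not been optimised. Step 1 is your own check. A poor grower that makes almost no product, as can follow malate dehydrogenase deletion, need not be rescued. For a new product, also test several oxygen levels.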